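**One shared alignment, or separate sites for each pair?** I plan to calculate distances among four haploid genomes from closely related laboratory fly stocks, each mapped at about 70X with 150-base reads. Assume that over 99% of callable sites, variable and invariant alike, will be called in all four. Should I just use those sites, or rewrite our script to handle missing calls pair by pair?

**Best answer.** Dropping incomplete records can mislead when the dropped ones hold much of what you want to count. In large genome panels of uneven depth, they do. Variable sites fail most often, every added genome offers another chance of failure, and the remainder resembles the reference. There, you would tolerate gaps, keep genomes above the depth where distance levels off, and use the others only in depth-matched comparisons.

You have just four similar genomes, all equally deep, and your filter keeps virtually every variable site. The discarded portion is too small to hold much of the callable variation, and there is no shallow group whose bias it could conceal.

Use the shared alignment and your existing script. Apply your normal quality masks, then divide each pair's differences by the number of sites retained, including the invariant ones.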